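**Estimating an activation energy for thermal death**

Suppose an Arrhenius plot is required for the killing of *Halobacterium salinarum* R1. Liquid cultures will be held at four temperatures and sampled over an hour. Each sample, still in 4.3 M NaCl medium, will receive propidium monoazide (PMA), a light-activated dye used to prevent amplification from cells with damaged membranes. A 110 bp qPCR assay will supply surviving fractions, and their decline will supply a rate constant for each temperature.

Heat-killed R1 cells still amplify substantially after PMA treatment in brine. Survival curves therefore flatten too early, distorting the rate constants. Salt weakens PMA, but lowering it is insufficient: you also need both EDTA and a long target.

Resuspend cells in 2 M NaCl, 25 mM KCl and 15% sucrose. Give them 5 mM EDTA for 10 minutes, apply 50 µM PMA and light, and amplify 579 bp of the 16S gene. Fit the rates once PMA delays a killed control by at least ten cycles while barely shifting a live one.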